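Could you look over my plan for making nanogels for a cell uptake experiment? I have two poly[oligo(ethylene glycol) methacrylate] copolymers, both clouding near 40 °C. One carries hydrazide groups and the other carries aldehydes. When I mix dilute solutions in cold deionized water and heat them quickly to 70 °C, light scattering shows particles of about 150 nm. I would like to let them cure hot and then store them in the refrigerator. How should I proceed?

Go ahead in water. Aqueous heating becomes a concern when crosslinking relies on a small dithiol and amine reaching acrylates inside collapsed polymer. Those reagents may stay largely outside, which is why that chemistry is premixed in tetrahydrofuran and dripped into hot water. Your reactive groups are both attached to chains that collapse together, so aggregation itself brings the partners into contact.

1. Determine each polymer's functional group content and start with equal moles of hydrazide and aldehyde.
2. Dissolve them separately in cold deionized water at your present concentrations.
3. Mix and heat promptly with stirring, since hydrazone bonds can begin forming before collapse.
4. Hold at 70 °C, withdrawing samples at intervals to establish the curing time.
5. Measure size and scattering intensity hot, well below 40 °C and after reheating. Choose a time that gives reversible swelling, with cold scattering clearly above background.

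Add buffer only after curing, because salt encourages larger aggregates. Hydrazones can slowly hydrolyse, so measure refrigerated batches again before giving them to cells.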